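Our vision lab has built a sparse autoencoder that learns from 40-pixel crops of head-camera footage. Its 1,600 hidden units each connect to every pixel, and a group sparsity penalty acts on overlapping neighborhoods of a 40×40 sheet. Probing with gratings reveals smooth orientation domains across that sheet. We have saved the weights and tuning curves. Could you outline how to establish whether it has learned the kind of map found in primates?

The deciding evidence is whether similar orientations gather in image coordinates. Your penalty groups units that are active together, but nothing enforces one continuous retinotopic layout. Several sheet domains may therefore pile onto the same pixels with different orientations, unlike V1.

1. Fit Gabors to the weights, rejecting mean absolute errors above 12.5% of each filter's range.
2. Draw an unsmoothed dot at each fitted center, colored cyclically by orientation. Judge this picture unless the centers prove smoothly retinotopic across the entire sheet.
3. Make 4, 5 and 6 equal orientation groups in turn. For a group of M units, divide the crop into B equal bins, with B about M.
4. Sum p log(pB) across nonempty bins, where p is the fraction of the group in each. Compare with 10,000 uniform scatters of M points over the same area.

Typical or low scores count against primate-like domains, provided the test finds artificial domains with your unit count, crop size and realistic scatter. Trust a high score only if it also stands out when orientations are permuted among the centers.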